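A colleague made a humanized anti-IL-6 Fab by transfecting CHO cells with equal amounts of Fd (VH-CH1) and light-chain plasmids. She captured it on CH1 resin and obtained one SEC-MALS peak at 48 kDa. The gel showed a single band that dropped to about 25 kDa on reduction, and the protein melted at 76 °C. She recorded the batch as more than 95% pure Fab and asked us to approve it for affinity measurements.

A disulfide-linked pair of Fd chains can give every one of these results. It binds CH1 resin, weighs about 50 kDa, reduces to 25 kDa chains and melts like a Fab. BiP normally retains unpaired Fd, but some humanized sequences pair with themselves and are secreted even when light chain is present. Such dimers should not be expected to bind IL-6, so her active concentration could be much too high.

Before approval, she should run non-reduced intact LC-MS. She needs calculated masses for Fd–light, Fd–Fd and light–light, subtracting 2 Da per disulfide and allowing for modifications, and should search for all three. Finding both chains after reduction, or seeing antigen binding, would not exclude a mixture.

If Fd–Fd appears, she should measure the calibrated molar Fd:light ratio, R, on reduced material. With only Fab and Fd dimer present, the dimer fraction is (R−1)/(R+1). She can then transfect with more light-chain plasmid and recheck mass and binding. For now, her record should read "consistent with Fab, Fd homodimer or a mixture."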